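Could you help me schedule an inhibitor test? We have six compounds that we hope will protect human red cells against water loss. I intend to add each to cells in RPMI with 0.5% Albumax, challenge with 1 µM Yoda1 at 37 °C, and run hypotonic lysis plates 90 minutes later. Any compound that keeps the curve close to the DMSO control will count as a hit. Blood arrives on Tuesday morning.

Lysis curves shift once cells lose more potassium than they gain sodium, and water follows. With 1 µM Yoda1 in your medium, that becomes measurable at around 6 hours. At 90 minutes, even useless compounds would look protective.

On Tuesday, run Yoda1 alone against donor-matched DMSO, reading at 0.5, 3, 6 and 24 hours. Expect overlap through about 3 hours. Verify your stock in saline with 2 mM calcium, where 30 minutes suffices. Because this timing is only thinly documented, let that run choose a clearly shifted late time for testing your compounds.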